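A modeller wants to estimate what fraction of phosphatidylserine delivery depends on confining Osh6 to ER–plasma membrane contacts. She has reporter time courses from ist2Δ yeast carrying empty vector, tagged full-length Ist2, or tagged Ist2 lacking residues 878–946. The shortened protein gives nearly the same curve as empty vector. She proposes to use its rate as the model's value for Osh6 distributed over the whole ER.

That rate cannot yet be given this meaning. Without its plasma-membrane-binding end, tagged Ist2 can mislocalize and appear to aggregate, even under its native promoter. A substitute anchor rescues it, suggesting that the long disordered linker needs attachment at both ends. A curve resembling empty vector may simply reflect little working Ist2, in which case the model would overstate the importance of confinement.

Before fitting, image the truncation beside full-length Ist2 and an ER marker. Other labs' results are mixed, and aggregation is inferred only from microscopy, so this check matters. Look for ER signal that includes a nuclear ring. Recurrent stray puncta or weak fluorescence disqualify the construct.

For a better estimate, pilot grafts of residues 704–761 onto a well-behaved ER resident, trying spacers of 23 or 40 residues on the ER side. This design is untested. Verify its localization, confirm Osh6 recruitment against a binding-site mutant, and then repeat the time course. Check function also by growth of ist2Δ psd1Δ cells without ethanolamine. Until a construct shows proper targeting and recruitment, leave the parameter undetermined.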